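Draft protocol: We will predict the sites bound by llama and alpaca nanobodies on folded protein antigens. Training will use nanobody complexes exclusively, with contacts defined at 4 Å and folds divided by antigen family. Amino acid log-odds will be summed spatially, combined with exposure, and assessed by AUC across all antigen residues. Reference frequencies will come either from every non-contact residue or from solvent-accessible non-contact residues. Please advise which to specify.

Comments: Nanobodies may favour different sites from conventional antibodies, but training solely on nanobody complexes already allows for that. The open choice matters because one reference omits a class of negatives that the assessment includes. Frequency ratios can't reflect a contrast with a class that was never counted, however useful that contrast would be.

The omitted class would be the antigen core. With conventional antibodies, summed log-odds owe much of their all-residue performance to surface-versus-core composition, and a separate exposure term doesn't wholly compensate for filtering it out. Nanobodies also bind the outsides of proteins with buried interiors, so I suspect that the second option would lower your AUC and make their sites seem less predictable than they are. That needs checking, as their preferences among surface residues could differ in strength. Specify the first option, with buried residues retained, and proceed as follows.

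1. In each training fold, build the table against all non-contact residues, with pseudocounts and reduced weights for redundant sequences.
2. Sum with weights of 1 − 0.8d/k, where d is Cα distance, searching k from 4 to 28 Å. Then tune the exposure weight.
3. Refit the surface-only version on identical folds. Calculate AUC per antigen, average within families, and pair the results by family.
4. Keep the unfiltered background unless the filtered one wins that comparison.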